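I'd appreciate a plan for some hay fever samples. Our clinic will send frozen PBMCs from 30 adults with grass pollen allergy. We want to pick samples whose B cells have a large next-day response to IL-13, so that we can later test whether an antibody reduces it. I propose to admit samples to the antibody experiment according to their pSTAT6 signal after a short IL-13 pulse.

A quick pSTAT6 screen could admit samples with almost no later response for your antibody to reduce. B cells from an occasional donor phosphorylate STAT6 strongly without going on to raise CD23. Support for this in primary cells is modest, and it hasn't been established in allergic people, so find out whether it occurs among your patients.

Prepare B cells from every sample by negative selection. Give half 20 ng/mL IL-13 and leave half in plain medium. Test a little of each for pSTAT6 at 30 minutes, and keep the remainder for a day before staining for viability, CD19 and CD23. Using live B cells, deduct the CD23-positive percentage of the day-old plain-medium culture from that of its stimulated partner. Chart this gain against pSTAT6, and thaw another vial wherever the two conflict.

Treat the result as a way of choosing material, since CD23 induction isn't an established predictor of allergy. If the readouts match, your admission rule is reasonable for these samples. If they reproducibly differ in viable cells, admit samples on CD23 gain.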